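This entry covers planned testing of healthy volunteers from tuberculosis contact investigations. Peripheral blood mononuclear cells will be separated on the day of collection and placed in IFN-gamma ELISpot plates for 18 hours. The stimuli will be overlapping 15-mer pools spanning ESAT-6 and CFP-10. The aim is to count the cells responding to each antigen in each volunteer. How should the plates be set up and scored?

1. Confirm the culture type. These pools give much less IFN-gamma than protein in 7-day diluted whole blood, a result that varies by lab and needs checking before such work. This assay uses isolated cells overnight, where the two formats perform alike.
2. Add each pool at 3 µg/mL per peptide, because recombinant protein offers no advantage here.
3. Include medium-only and mitogen wells to measure background and show that the cells can respond.
4. Develop the plates at 18 hours, subtract background spots, and score by the usual criteria.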